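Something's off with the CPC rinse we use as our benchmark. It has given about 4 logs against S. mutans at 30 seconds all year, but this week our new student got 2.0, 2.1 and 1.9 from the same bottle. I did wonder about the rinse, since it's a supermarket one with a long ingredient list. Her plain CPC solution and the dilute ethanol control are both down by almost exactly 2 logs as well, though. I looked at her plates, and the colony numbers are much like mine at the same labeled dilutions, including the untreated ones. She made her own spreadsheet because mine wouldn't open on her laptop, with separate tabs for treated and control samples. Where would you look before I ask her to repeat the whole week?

I'd look at her spreadsheet. If her colony counts match yours at the same dilutions, the rinse is killing as usual, and an identical 2 log shift across three treatments points to a factor of 100 in the calculation.

Most likely, the two tabs convert colonies to CFU/mL differently. Omitting the correction for a 10 µL spot on the control tab would do it, as would omitting both a 100 µL plating correction and a tenfold neutralizer step. Applying those corrections twice on the treated tab has the same effect. Otherwise, look for a dilution exponent that is off by two or a formula pointing at the wrong row.

The quickest check is to work out one treated and one untreated count by hand, dividing colonies by the volume plated in mL and multiplying by the total dilution factor. Whichever tab disagrees needs fixing. Then enter one of your old runs into her corrected sheet and confirm that it gives about 4 logs. Only if the hand calculation also gives 2 would I go through her actual volumes and tube labels and run one comparison alongside her.

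She should be able to recalculate the whole week without repeating anything. Have both tabs read their volumes and dilution factors from one shared set of cells so they can't diverge again.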